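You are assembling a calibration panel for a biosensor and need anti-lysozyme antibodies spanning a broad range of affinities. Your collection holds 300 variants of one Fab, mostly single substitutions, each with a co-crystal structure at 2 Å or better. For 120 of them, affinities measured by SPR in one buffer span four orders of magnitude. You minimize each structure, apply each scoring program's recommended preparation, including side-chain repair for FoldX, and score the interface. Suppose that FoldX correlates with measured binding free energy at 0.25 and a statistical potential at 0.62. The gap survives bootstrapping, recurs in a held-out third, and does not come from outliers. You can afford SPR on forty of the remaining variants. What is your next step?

The practical job is to choose forty variants that cover a broad affinity range. SPR will supply the actual calibration values, so a score only has to make that selection better than chance, and a wrong prediction costs one measurement.

My first worry about 0.62 against 0.25 would be sampling luck or a few extreme binders. The gap survives bootstrapping, recurs in held-out variants and is not driven by outliers, so I can set that aside. The measurements also share one buffer and span four orders of magnitude, making mixed conditions or a narrow range poor explanations.

Was FoldX treated unfairly? It is sensitive to small clashes, and minimization under another force field may leave geometry it dislikes. But it received its recommended repair, and every variant has its own high-resolution structure. A smoother statistical potential may simply tolerate small coordinate differences better. I have not established that explanation, but improving FoldX is unnecessary for using a predictor that already works on this collection.

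The potential might be tracking something simple, such as contact number. That would matter for a claim about binding physics, but much less for selecting more variants of the same Fab against the same antigen. The real limit is precision, since a correlation of 0.62 accounts for only about two fifths of the variance. I expect neighboring scores to be frequently misordered, and mostly single substitutions may cluster near the parent, so the extremes deserve extra places.

I would rank the remaining 180 with the statistical potential and run SPR on twelve from the predicted tight end, twelve from the weak end and sixteen spaced between them. My one precaution would be to keep the original buffer and SPR protocol, so that the final panel can be drawn from all 160 variants using measured affinities. I am fairly confident that this will give broad, useful coverage, though much less sure that it will extend the four orders of magnitude already in hand.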